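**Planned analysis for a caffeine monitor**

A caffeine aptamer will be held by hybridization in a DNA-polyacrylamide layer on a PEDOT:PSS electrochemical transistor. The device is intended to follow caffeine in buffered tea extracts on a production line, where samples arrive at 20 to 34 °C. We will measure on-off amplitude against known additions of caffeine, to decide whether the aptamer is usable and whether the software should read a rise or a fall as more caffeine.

Polarity will be determined separately at about 21, 25 and 35 °C and at the line's extremes, using a near-saturating dose alongside vehicle-only and nonspecific DNA controls. One temperature is insufficient because cortisol aptamers in such gels can reverse their signal over this span, or lose it while still binding in solution. Whether caffeine aptamers do likewise is an open question. Any silent temperature will be checked for binding by isothermal titration calorimetry before the aptamer is rejected. We will program a single polarity only if the sign holds throughout the line's range.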